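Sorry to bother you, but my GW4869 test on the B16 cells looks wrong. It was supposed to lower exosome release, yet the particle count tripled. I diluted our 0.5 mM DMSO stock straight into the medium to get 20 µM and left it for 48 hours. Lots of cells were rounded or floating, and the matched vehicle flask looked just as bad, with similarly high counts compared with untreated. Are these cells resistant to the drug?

This looks like DMSO toxicity rather than resistance. Getting 20 µM from a 0.5 mM stock is a 1 in 25 dilution, so both flasks had 4% DMSO for two days. Dying cells shed apoptotic bodies and debris that count as particles, which explains why your vehicle flask matched.

GW4869 dissolves poorly, so a much stronger clear stock is difficult. A common approach is to keep it at 1.5 mM in DMSO, then add 5 µL of 5% methanesulfonic acid per 100 µL just before use and warm at 37°C until clear. That gives about 0.35% solvent at 5 µM and 0.7% at 10 µM. Mix it into warm medium and check for precipitate, including in a cell-free well, since that also counts as particles.

First, run the vehicle alone, acid included, at 0.1 to 1% for 24 hours, and find the highest level that keeps viability around 95%. Then try 2.5, 5 and 10 µM as that limit allows, for 24 hours in EV-depleted medium, with equal solvent throughout. Clear the medium at 300, 2,000 and 10,000 g, subtract the medium blank and normalise to viable cell number.

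If healthy cells still show no drop, blot for CD63 and TSG101, since total counts can hide a fall in exosomes. If those are unchanged too, try Rab27a knockdown, which reduces release in B16 cells.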